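How can a working enzyme score zero? Some enzymes that activate amino acids are assayed by an isotope exchange that needs their reaction to run in reverse. One that performs well forwards can be missed, probably because it scarcely goes back. Any test with an extra demand risks such omissions.

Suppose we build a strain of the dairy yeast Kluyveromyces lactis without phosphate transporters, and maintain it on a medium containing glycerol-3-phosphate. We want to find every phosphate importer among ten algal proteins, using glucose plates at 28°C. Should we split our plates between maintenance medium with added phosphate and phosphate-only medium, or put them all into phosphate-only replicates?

Colonies require sufficient uptake as well as some uptake, and a signal with two conditions hides candidates that meet just one. Where the enzyme had to reverse, an algal protein must feed an entire cell. In baker's yeast this is probably why weak transporters can fail on phosphate alone. We should suspect similar losses in the dairy yeast, and replicates would not recover them.

Split the plates, then. In baker's yeast, 1 mM glycerol-3-phosphate provides basal growth against which a weak transporter can show an advantage. Start with that dose in precultures and half the plates, across 0, 0.1, 1 and 10 mM phosphate. As the species differs, include a known weak transporter, which should beat empty vector on supplemented plates only when phosphate is present. Reject no candidate until you have read both series.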